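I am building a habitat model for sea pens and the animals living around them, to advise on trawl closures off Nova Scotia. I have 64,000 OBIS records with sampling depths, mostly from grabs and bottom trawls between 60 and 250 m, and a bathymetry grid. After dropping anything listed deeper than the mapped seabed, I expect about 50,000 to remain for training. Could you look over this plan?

Your gear samples right at the cutoff, so tiny errors could reject good records. With shelf-heavy downloads, budget for losing half, with perhaps one survivor in twenty classed as benthic.

Report two checks separately. First exclude records deeper than 500 m positioned inside the 500 m contour, probably well under 1%. Then subtract pixel depth from sampling depth. Differences within the reported depth accuracy count as benthic. Flag and withhold anything deeper, without deleting it.

Experience varies between datasets, so measure the loss on a random sample before fixing your training size.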